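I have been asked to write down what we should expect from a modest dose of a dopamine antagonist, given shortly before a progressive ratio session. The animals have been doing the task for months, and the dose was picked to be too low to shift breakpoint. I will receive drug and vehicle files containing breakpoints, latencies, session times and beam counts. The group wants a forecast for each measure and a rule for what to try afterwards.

My first impulse is to put "no change" beside everything, but that assumes breakpoint is the most sensitive measure. Months of cued practice may make responding hard to disrupt while ordinary moving about remains vulnerable. Fetching the reward is just as rehearsed, so I cannot lean on its latency either.

I will therefore forecast steady breakpoint and latencies, with lower beam-break rates. A drop of around a quarter would not surprise me, although the basis for that is thin and some regimens may spare activity.

To check, I need counts divided by minutes in the chamber, since each animal decides when its session ends. I will pair drug and vehicle rates within animals and keep front, rear and magazine apart. If all three sink, I will suspect general motor suppression. If only the front does, I will think of engagement.

My rule will be that reduced activity counts as a drug effect, though it cannot tell me where in the body the drug acted. In that event, I will propose waiting longer after injection before we consider a larger dose.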